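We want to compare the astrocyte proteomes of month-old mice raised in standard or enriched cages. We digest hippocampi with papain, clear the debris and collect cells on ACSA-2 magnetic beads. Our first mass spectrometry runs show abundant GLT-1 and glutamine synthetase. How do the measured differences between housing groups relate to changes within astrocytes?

A lysate averages everything the beads captured. ACSA-2 recognizes ATP1B2, which some oligodendroglia also carry, and this probably explains why these O4-positive cells can form a third of a juvenile forebrain isolate.

Let f be their share of total protein, and let A and O be a protein's abundance in astrocytes and oligodendroglia. Ignoring other cells, you measure

M = (1 − f)A + fO.

Even if housing changes neither cell type, the groups differ by

ΔM = Δf(O − A).

You therefore need f to be small and similar across groups. Another column would recapture the same bead-bearing cells, so separation requires a second antigen. Since a magnet cannot distinguish bead types, that separation must come first.

Block Fc receptors, incubate with anti-O4 beads for 15 minutes at 2–8°C, wash, and run a magnetic column. Collect the flow-through and washes, then perform ACSA-2 selection on them.

Plan on purity rising from roughly 60% to 85%. These figures are thinly supported and may differ in hippocampus, so sort a split suspension both ways and stain for ACSA-2, O4 and viability in each housing group.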